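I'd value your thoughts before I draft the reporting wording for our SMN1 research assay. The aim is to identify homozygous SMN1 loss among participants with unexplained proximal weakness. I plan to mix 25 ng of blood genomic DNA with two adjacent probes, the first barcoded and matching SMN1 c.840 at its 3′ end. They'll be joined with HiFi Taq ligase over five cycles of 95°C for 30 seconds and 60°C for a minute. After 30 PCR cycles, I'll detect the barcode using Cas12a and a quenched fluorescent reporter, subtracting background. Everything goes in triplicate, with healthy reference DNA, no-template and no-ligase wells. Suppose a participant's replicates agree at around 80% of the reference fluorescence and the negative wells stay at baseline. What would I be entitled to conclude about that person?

The fluorescence reports amplified barcode, so I first ask what could join the probes if SMN1 were absent. SMN2 is the obvious candidate, and neither negative well tests it. However, its mismatch sits at the 3′ side of the probe junction's upstream oligo, where HiFi Taq discriminates strongly at 60°C. I would roughly expect misligation at a fraction of a percent of matched ligation. PCR and reporter saturation can narrow that gap, but reaching 80% would take both leakage at the high end and a heavily saturated readout. I would expect an SMN1-null sample to sit much nearer background, and would document that cutoff with known null DNA retaining SMN2.

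I also wonder whether 80% says anything about dosage. After 30 cycles and an enzymatic readout, with no reference locus, one copy and two could easily look alike.

I would therefore write: "SMN1 c.840C sequence detected, consistent with at least one copy. This research result does not support homozygous loss of SMN1 exon 7. Copy number, carrier status and other sequence variants were not assessed." A deletion paired with a pathogenic variant in the remaining copy would still give signal, so continuing suspicion of spinal muscular atrophy warrants diagnostic dosage testing and sequencing.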